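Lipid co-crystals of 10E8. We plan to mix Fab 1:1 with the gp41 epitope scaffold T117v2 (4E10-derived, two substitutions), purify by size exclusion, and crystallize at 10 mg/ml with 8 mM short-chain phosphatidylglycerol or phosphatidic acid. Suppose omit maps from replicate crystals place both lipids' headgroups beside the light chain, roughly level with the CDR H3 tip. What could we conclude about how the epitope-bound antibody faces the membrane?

Locating a membrane from bound short-chain lipids relies on the protein having headgroup sites that are recognizable without a bilayer. That is reasonable for 10E8, a soluble protein that meets the membrane at its surface. At 8 mM, your lipids can occupy weak sites whether or not they form micelles.

One concern is that the scaffold, being derived from a 4E10 design, might impose the wrong geometry. To change your interpretation, it would have to substantially reorient the epitope helix within the binding site or displace CDR H3. That is unlikely, because the two antibodies recognize overlapping helical epitopes, and the light-chain surface is part of a fairly rigid Fab. Superposing your model on the known 10E8-peptide structure will check this directly.

The density could also belong to a buffer ion or a pocket created by crystal packing. Matching sites for two lipids make an incidental ion less likely, particularly if the density extends into glycerol and acyl groups. Replicate crystals can share packing, so check that the Fab supplies the contacts.

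You could reasonably conclude that the light chain provides a phospholipid headgroup site and faces the membrane when 10E8 binds its epitope. The headgroups and CDR H3 tip mark an approximate membrane surface, with the hydrophobic tip placed to dip into it and the epitope helix rising from it at an angle. This is a well-supported orientation model, although the exact tilt, insertion depth and fit against the intact Env trimer remain inferred because the crystal contains no bilayer.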